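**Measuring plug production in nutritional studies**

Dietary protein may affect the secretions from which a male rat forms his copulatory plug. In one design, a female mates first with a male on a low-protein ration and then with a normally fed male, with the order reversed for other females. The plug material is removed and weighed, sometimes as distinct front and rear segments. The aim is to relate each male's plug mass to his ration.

Test the ration using plugs from single matings, after resting males for at least a week. Seminal vesicle mass also serves, provided it predicts single-male plug mass in these rats.

Distinct segments need not represent distinct males. In bank voles, the cervical segment can include some of the second male's plug, so allocation by position transfers part of his output to his rival. How often rats show this is uncertain, and checking requires isotope labelling of one male. Record segment weights, treat both individual masses as missing, and state how many cases were excluded.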